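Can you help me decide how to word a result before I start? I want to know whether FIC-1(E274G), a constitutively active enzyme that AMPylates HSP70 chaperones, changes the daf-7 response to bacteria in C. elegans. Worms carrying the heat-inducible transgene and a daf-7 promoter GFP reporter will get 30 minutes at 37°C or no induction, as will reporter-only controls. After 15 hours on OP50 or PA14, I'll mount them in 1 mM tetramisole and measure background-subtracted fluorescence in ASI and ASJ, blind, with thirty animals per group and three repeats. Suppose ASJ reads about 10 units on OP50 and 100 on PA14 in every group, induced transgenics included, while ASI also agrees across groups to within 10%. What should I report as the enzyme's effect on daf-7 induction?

My first thought is that excess AMPylation might slow translation and dim any GFP reporter. But that would produce a decrease, and you see none. To hide a real increase, it would have to cancel it almost exactly in both neurons on both diets, which I find unlikely.

Next I'd compare the timescales. Heat-induced protein should appear within roughly one to three hours, whereas daf-7 transcription in ASJ can start sooner. GFP is stable, so could that head start conceal repression? Assuming roughly steady accumulation, three of fifteen hours would supply only about 20 of the 90 added units. Sustained repression afterwards would be obvious, although a brief effect from a fading enzyme pulse could be missed. The tenfold range also leaves ample room to see a decrease, provided the bright cells aren't saturating the camera.

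I'd report no detectable effect: "Heat-shock induction of the FIC-1(E274G) transgene did not detectably alter daf-7 reporter expression at 15 hours. PA14 increased ASJ fluorescence about tenfold in all groups, and ASI fluorescence agreed within 10%." I'd include confirmation that the transgene was induced, and keep the claim to this pulse and time point.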